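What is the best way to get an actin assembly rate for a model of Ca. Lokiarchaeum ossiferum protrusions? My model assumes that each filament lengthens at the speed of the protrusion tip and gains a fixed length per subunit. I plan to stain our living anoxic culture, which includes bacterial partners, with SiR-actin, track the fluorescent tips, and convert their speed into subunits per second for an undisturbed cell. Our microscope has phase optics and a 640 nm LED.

Get the tip speed from unstained cells by phase contrast. Your assembly rate is v/d, where v is the length gained per second and d is the length added per subunit, so any proportional error in speed passes straight into the answer.

SiR-actin barely stains living L. ossiferum, and the same goes for FastAct_X. The original FastAct does label its cell bodies and moving protrusions, but growth measured in those movies is around half that of unstained cells. Simply swapping dyes would therefore roughly halve your estimate.

I would do it this way.

1. Seal unstained culture in an oxygen-free glass chamber. Skip poly-L-lysine, which slows this organism's protrusions and migration.
2. Record phase-contrast movies, and obtain v from the slope of protrusion length against time during growth.
3. To see whether growing protrusions contain actin, prepare another such chamber with original FastAct stock diluted 1:1,000 into the culture. Wait three hours or longer.
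4. Keeping it anoxic, take a 50 ms exposure every 10–30 seconds with the 640 nm LED at 25% power.
5. Check that the bacteria in that chamber are dark, along with a sample given no probe. If either glows, you cannot call the signal actin.

Should you later need speeds from the fluorescent cells themselves, bear in mind that the slowing has not been pinned on the dye, since light, incubation or sample differences could also explain it. Divide one culture between FastAct and solvent alone, incubate equally, and measure each by phase contrast with the LED on and off. Try less dye if slowing tracks the dye, less exposure if it tracks the light, or either if it needs both. Measure again, and accept stained speeds only once they match those of unstained cells without excitation.

For the present model, divide the speed from step 2 by d.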